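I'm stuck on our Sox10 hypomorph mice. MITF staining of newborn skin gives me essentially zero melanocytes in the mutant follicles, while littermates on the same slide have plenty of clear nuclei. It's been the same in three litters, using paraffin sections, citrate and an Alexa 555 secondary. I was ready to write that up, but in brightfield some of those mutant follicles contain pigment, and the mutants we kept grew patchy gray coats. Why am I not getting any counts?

My best bet is that the melanocytes are there but contain too little MITF for your stain to detect. SOX10 directly activates Mitf, so your mutation can lower the very marker you're counting. Follicle pigment and gray coats mean that at least some melanocytes exist, although the patchiness suggests a real reduction as well.

The quickest check is to image pigmented mutant bulbs at a longer exposure, letting the littermates saturate, alongside a mutant section without primary. Faint nuclei would support low expression. To bring them out, try Tris-EDTA retrieval at pH 9 for 20 minutes at about 95°C, primary overnight at 4°C and tyramide amplification.

Sampling could also contribute, because a few sections through patchy skin can land mostly in empty regions. Overlay brightfield and fluorescence: pigmented bulbs without MITF point to detection, whereas unpigmented ones may truly be empty. Take sections at least 100 µm apart from matched body sites, and score only bulbs cut through the dermal papilla.

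For the real counts, use a marker less tied to SOX10. DCT, TYRP1 and PMEL are useful confirmation, but they are in the same pathway and may also fade. I'd try KIT, counting only cells within the follicle epithelium to exclude dermal mast cells, and first checking that it labels pigmented mutant bulbs, since it can drop too. Add Fontana-Masson on adjacent sections to score the fraction of follicles with melanin, bearing in mind that pigment passes to keratinocytes and won't give you a cell count. About 50 to 100 follicles per pup, scored blind across your three litters, is a reasonable start using existing blocks.

If staining remains ambiguous, a lineage label such as Tyr-Cre with Rosa26-tdTomato is the fallback, since it stays on once activated. For now, you can report reduced pigmentation and undetectable MITF under these conditions, but not an absence of melanocytes.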